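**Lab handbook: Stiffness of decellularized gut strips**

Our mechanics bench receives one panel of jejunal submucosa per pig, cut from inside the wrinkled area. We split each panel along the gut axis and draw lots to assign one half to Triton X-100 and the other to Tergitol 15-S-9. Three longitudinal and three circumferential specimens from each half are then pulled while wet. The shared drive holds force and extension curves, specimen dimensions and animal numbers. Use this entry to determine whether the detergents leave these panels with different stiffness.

The important detail is that every panel comes from inside the wrinkled area. Splitting a full-width sheet lengthwise can put smooth tissue in one bath and wrinkled tissue in the other. Those regions can respond differently to detergent despite similar collagen and histology, so such a comparison mixes tissue with treatment. Our halves share a region and are assigned by lot. Use the standard paired analysis.

1. Match the two halves by animal number. Pairing removes variation that both halves share because they came from one pig.

2. Divide force by initial cross-sectional area to obtain stress, and divide extension by initial gauge length to obtain strain. Use each specimen's own dimensions, because a thicker piece can carry more force without being a stiffer material.

3. Fit the slope of the linear part of each curve, using the same fitting rule throughout. This gives the modulus without letting the choice of fitting range favor either detergent.

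4. Keep longitudinal and circumferential specimens separate. Submucosa behaves differently in the two directions, and an average could hide a change in one.

5. Average the three moduli for each half and direction. These specimens are repeated measurements of one animal's tissue, so they contribute one value.

6. Subtract the Tergitol value from the Triton value for each pig. For n pigs, report the mean difference ± t × SD/√n, using the standard deviation of the differences and the two-sided 95% t value with n − 1 degrees of freedom. This conveys both the size of the effect and its uncertainty.

7. Plot the individual differences. The plot reveals whether the direction is consistent or one animal drives the mean.

8. State the conclusion for wrinkled porcine jejunal submucosa, because that is the material tested. The comparison is valid as collected, and no additional tissue is needed to answer this question.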